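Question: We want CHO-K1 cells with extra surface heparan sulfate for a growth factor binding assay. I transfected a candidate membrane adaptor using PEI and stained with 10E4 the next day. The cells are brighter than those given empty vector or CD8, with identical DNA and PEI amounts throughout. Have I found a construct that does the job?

Best answer: Most people would add another PEI-matched control, but that cannot settle it. PEI drives heparan sulfate proteoglycans into cells, so a protein that merely slows this loss can outshine every control.

Repeat all three plasmids with PEI and Lipofectamine side by side, adding untreated cells. Check that Lipofectamine with empty vector leaves staining unchanged and that adaptor expression is similar with both reagents. A rise above untreated cells with both supports a real gain. A rise only with PEI, back toward untreated levels, suggests protection. Evidence for such protection is thin, so let this comparison decide.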